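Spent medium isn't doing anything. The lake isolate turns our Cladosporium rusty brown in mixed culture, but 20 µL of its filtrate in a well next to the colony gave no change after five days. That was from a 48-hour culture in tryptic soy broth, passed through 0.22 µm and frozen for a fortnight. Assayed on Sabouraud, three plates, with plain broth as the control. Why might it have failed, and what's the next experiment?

Most likely you delivered too little. A single 20 µL dose diffuses away into the agar, whereas a live colony supplies its products for days. Sabouraud also grows dense mycelium, which may leave each cell less inducer. Three negative plates at that dose don't rule out a secreted inducer.

The next likeliest cause is that the bacterium doesn't make it after 48 hours in tryptic soy broth. Many secondary metabolites appear later, on surfaces, in leaner media or only with the fungus present. The assay medium could also be responsible if your mixed cultures weren't on Sabouraud, which is sugary and acidic. Beyond those, the effect may need contact, a volatile, or a local change in pH or nutrients. Freezing and filter binding are lower on my list, and fresh filtrate through a PES membrane largely covers both.

I'd next run everything on the medium where you saw browning, in triplicate, with treatments about 5 mm ahead of a young colony's edge. Compare live bacteria, live bacteria on a 0.2 µm membrane, and cell-free agar plugs cut from beside a bacterial colony and beside a browning interaction. Use plain agar plugs as controls. Alongside, test filtrates from two, five and seven day cultures in the liquid version of that medium, adding 100 µL per well daily, with matching uninoculated medium. Watch for a week, including the underside, and check the pH of any brown zones.

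Test the filtrates on sparse mycelium too, letting the fungus spread from a plug of minimal medium across agar with no added carbon or nitrogen. Use a few 10 µL doses so the broth doesn't feed it much. This may not suit Cladosporium, so check that it spreads and doesn't brown alone or with uninoculated medium.

If plugs or filtrate work, you have a diffusible factor. If only interaction plugs work, the fungus probably triggers its production, but check that new growth is browning and pigment isn't just leaching out. To concentrate the activity, extract the active agar with ethyl acetate, or freeze-dry a water extract for polar compounds, and test at about tenfold strength against a blank extract.

If only live bacteria work, try a divided plate. Browning across the divider points to a volatile, while browning across the membrane alone suggests an unstable compound or nutrient depletion. If they seem to need contact even with sparse mycelium, try washed, heat-killed cells next.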